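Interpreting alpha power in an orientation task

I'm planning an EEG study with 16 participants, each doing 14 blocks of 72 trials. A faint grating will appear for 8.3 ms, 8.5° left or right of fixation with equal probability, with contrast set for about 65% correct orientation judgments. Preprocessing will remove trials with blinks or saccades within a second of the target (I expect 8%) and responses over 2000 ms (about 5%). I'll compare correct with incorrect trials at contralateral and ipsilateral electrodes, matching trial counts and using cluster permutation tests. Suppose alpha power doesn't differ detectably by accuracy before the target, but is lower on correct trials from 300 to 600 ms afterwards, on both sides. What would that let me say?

Let's start with what we have to compare. Each person gives us 1,008 trials, and about 880 survive. At 65% correct, that leaves roughly 310 errors, or about 155 per target side, which is ample for estimating alpha power.

Could the exclusions create the pattern? Slow responses probably are disproportionately errors, and saccades might favor one side. But losing more errors mainly changes the counts, which we match. To manufacture an effect, rejection must also select on alpha differently for correct and incorrect trials. We lose at most about 13%, so that selection would have to be strong, and removing slow, drowsy errors would more likely shrink the difference. Targets are equally likely on both sides, too. A table of rejections by side and accuracy is enough here.

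Next, we should ask where this comparison comes from. Sorting trials by outcome is classic in detection tasks, where hits and misses differ in both sensitivity and willingness to say yes. Prestimulus alpha often tracks that willingness, which does little for orientation accuracy. The method also relies on outcomes separating internal states. Assuming two alternatives, a simple guessing model gives us 30% informed trials and 35% lucky guesses, so about half our correct trials resemble errors. That dilution could hide a small prestimulus effect, but it would not create the later one.

Finally, 300 to 600 ms is after the initial sensory processing of an 8.3 ms target. Lower alpha then could reflect evidence evaluation, confidence or earlier response preparation. Comparing trials matched for reaction time would help separate these, but the association stands under any of them.

So we can say that correct judgments were accompanied by lower post-target alpha on both sides, at approximately 300 to 600 ms, with no detectable prestimulus relation to accuracy. That fits greater task engagement or decision processing after the target. We should give an interval for the prestimulus difference, and stop short of claiming that it is zero, that the later decrease causes correct perception, or that the two sides are equal.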